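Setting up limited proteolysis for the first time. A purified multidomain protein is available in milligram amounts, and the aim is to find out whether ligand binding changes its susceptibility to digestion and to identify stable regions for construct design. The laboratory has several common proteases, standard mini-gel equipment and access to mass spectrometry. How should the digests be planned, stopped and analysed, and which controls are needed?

Titrate the proteases first, then run time courses with and without ligand.

1. Screen trypsin, chymotrypsin and subtilisin at 1:10, 1:100, 1:1,000 and 1:10,000 by weight. Digest 0.5 to 1 mg/mL protein for 30 minutes at room temperature in inhibitor-free HEPES saline, pH 7.5.

2. Choose two proteases at doses leaving about half the protein intact. Preincubate with ligand at ten times its Kd or more, in excess over protein, and sample at 0, 2, 5, 15, 30, 60 and 120 minutes.

3. Stop with 2 mM fresh PMSF, add hot SDS buffer and boil immediately, since unfolding protein is digested very quickly. Load 3 to 5 µg on gradient gels and stain with Coomassie.

4. Include protein without protease, protease alone and matched ligand solvent. Digest casein with and without ligand to exclude an effect on the protease itself.

5. Compare loss of the full-length band across three experiments. Reproducible protection suggests stabilisation or a masked site, while persistent fragments are candidate domains.

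6. Stop parallel samples with 1% formic acid, freeze them and request intact masses. Include digests that still look full length, since losing a short disordered tail may not visibly shift the band. Peptide mapping of excised bands helps assign the masses, but alone gives only approximate ends.

Favour boundaries where both proteases cut close together, and clone a few versions of each. Check fragments by size exclusion first, because a nicked domain can stay together despite giving two bands.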